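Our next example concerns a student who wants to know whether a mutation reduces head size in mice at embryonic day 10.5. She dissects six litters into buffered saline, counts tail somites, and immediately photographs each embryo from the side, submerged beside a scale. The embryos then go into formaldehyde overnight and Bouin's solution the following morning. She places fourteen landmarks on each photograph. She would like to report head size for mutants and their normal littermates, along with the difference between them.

The mention of Bouin's should make you ask when the measurement was made. Heads measured after that treatment can be about a quarter smaller in linear size, and you would estimate fresh size by dividing by 0.735. Labs disagree on the extent of the loss, so you would check that factor by measuring the same embryos before and after fixation.

Now look at her order of work. The photographs came first. Nothing that happened in the fixative can alter them, so she already has fresh sizes. Dividing by 0.735 would inflate good measurements by about 36%. She should carry out the ordinary analysis.

First, she converts pixels to millimetres using the scale, and confirms that the embryos lie in a consistent side view.

Second, she finds each head's centroid by averaging its landmark coordinates. She squares each landmark's distance from that point, adds the squares, and takes the square root. That gives centroid size.

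Third, she repeats the landmarking on about ten photographs on another day, without knowing the genotypes, to see how much variation comes from her own hand.

Fourth, she models centroid size against genotype, with tail somite count as a covariate and litter as a blocking factor. Heads grow quickly at this age, and a slightly younger embryo could otherwise pass for one with a small head.

Fifth, she reports the group means and the adjusted difference with its confidence interval. She describes them as two-dimensional measurements of freshly dissected embryos, which are the usual stand-in for embryos in the uterus.

Should she want to compare shapes as well, she can superimpose those same landmarks, regress out somite stage, and compare the genotypes directly. The fixative had no opportunity to affect those coordinates either.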